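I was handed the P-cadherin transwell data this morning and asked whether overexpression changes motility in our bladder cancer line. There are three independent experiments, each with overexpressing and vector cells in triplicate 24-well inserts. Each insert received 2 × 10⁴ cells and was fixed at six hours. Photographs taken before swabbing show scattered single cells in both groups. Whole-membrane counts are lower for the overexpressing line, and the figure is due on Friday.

My first thought is that P-cadherin could make these cells stickier. That matters when a heavily loaded insert sits for a long time, because cells reaggregate and keep one another above the pores. A low count can then reflect adhesion, and can even hide an increase in individual motility.

Could that have happened here? Taking a cell as about 15 µm across, 2 × 10⁴ of them cover roughly a tenth of a 0.33 cm² membrane before spreading. The run was short, and the photographs show that both lines were still single at the end. There were no clusters to hold anything back, so I have no reason to redesign the assay.

I will do the ordinary analysis. I will average the triplicate inserts within each experiment, divide the overexpressing mean by the vector mean, and plot the three ratios. The confidence interval will come from the log ratios, with experiments as the replicates. If it supports a decrease, Friday's figure will say that P-cadherin overexpression reduces individual cell migration under these conditions.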